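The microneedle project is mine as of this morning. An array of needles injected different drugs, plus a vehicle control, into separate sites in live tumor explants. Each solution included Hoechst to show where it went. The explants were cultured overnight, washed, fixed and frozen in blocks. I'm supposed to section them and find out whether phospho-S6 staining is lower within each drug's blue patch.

These are needle tracks, but the chemistry is the same as for dye delivered through channels. Nothing anchors Hoechst covalently. A patch could remain sharp in the block and then spread across all the nuclei in my first wash. I'd draw oversized regions and dilute any drug effect with unexposed cells.

That settles the order. I'll cut across the tracks, bring slides to room temperature enclosed with desiccant, and dry them away from light. Then I'll scan them without buffer, mountant or coverslip, checking that the patches match the needle layout. Only afterward will I stain for phospho-S6.

Explant borders and needle holes will let me register the stained scan to the dry one. Loss of phospho-S6 must play no part in that fit. I'll transfer the dry patch centers, place identical circles around them and compare positive area per tissue area against vehicle sites.

I don't know how fast dye would move in these explants, so one extra section gets scanned dry and then wet. Neighboring sections stay dry as backups.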